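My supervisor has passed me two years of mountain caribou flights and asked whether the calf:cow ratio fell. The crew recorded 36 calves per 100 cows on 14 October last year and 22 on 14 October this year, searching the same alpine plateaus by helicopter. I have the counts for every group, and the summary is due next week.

Most people would simply compare the two ratios, and here that is right. I would hesitate if one flight had been later in autumn, since observed ratios can rise despite calf deaths, possibly as mothers rejoin visible groups. But both flights were on 14 October, so any date adjustment cancels. I will take the drop of 14 calves per 100 cows and bootstrap groups within each year for a 95% interval. If it excludes zero, I will report a lower ratio, remembering that grouping can still vary between years.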